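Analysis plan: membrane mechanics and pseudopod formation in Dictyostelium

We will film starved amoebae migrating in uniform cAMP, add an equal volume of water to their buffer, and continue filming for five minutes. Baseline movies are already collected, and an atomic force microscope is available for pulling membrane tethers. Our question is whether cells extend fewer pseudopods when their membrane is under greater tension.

No group will be labeled "high tension" on the basis of dilution alone, because cells can compensate. Stimulated HL-60 cells can retain their tether force and polarity at half their usual osmolarity, yet respond at a quarter. That evidence is limited and varies between laboratories, so we will establish the dose for our amoebae.

1. We will measure the buffer's osmolarity, C₀, and pilot several targets, C, adding V(C₀/C − 1) of water to volume V at constant cAMP.
2. Persistent leading edges will flag a dose as possibly buffered.
3. Each cell's static tether force, F, will be measured before dilution and at five minutes. Traces with multiple breakage steps or tethers older than 15 seconds will be excluded.
4. Apparent tension will be F²/(8π²B). Assuming constant bending rigidity B, each cell's fold change is its force ratio squared.

The primary pseudopod comparison will use the mildest dose that reproducibly increases force within cells. Unchanged behavior at weaker doses will not count as insensitivity to tension. Any effect will be retested by substrate stretch at normal osmolarity.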